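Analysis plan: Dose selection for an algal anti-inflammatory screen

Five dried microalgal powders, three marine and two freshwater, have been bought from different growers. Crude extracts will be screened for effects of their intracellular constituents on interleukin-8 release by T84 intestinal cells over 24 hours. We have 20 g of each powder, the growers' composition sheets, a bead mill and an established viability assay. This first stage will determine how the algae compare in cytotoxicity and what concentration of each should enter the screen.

The primary comparison will use biomass washed before disruption. Milling powder directly would dissolve dried cultivation residues into the extract, beyond the reach of centrifugation or sterile filtration. Washable material can lower the tolerated dose severalfold or by orders of magnitude, creating false species differences and forcing doses too low to show activity. Its effect varies between powders, so all five will be washed, regardless of freshwater origin or normal osmolality.

1. **Washing.** Powder will be mixed gently into isotonic culture medium at 10% w/v and pelleted at the lowest effective speed. This will be done twice, and both supernatants will be retained.
2. **Extraction.** Pellets will be restored to the original volume and milled at 4°C until microscopy confirms breakage. Unwashed portions will be milled identically.
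3. **Clarification.** Homogenates will be spun at 200 × g for 10 minutes, left unfiltered to preserve lipophilic constituents, and stored in aliquots at −70°C.
4. **Titration.** Paired extracts will be tested for 24 hours at tenfold intervals between 1% and 0.0001%, then at closer intervals around the limit. Concentration in % w/v will be 100 × initial powder mass in grams ÷ homogenate volume in millilitres ÷ dilution factor.
5. **Removal check.** Retained supernatants will be applied at matching powder-equivalent doses. Toxicity there, together with improved tolerance of the extract, will indicate removable material. A toxic second supernatant will trigger further washing.
6. **Loss check.** Protein and pigment will be measured in supernatants and extracts, because algae damaged by drying can leak and a depleted extract also appears milder.
7. **Decision.** Rankings will rest on washed extracts. Each will enter the screen at half its limit, with viability reconfirmed.

Support for this approach is limited to short exposures and coarse measurements. Salts are suspected, but algal compounds may contribute, so we will describe anything removed simply as washable material. Claims about the products as eaten would require screening both fractions.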